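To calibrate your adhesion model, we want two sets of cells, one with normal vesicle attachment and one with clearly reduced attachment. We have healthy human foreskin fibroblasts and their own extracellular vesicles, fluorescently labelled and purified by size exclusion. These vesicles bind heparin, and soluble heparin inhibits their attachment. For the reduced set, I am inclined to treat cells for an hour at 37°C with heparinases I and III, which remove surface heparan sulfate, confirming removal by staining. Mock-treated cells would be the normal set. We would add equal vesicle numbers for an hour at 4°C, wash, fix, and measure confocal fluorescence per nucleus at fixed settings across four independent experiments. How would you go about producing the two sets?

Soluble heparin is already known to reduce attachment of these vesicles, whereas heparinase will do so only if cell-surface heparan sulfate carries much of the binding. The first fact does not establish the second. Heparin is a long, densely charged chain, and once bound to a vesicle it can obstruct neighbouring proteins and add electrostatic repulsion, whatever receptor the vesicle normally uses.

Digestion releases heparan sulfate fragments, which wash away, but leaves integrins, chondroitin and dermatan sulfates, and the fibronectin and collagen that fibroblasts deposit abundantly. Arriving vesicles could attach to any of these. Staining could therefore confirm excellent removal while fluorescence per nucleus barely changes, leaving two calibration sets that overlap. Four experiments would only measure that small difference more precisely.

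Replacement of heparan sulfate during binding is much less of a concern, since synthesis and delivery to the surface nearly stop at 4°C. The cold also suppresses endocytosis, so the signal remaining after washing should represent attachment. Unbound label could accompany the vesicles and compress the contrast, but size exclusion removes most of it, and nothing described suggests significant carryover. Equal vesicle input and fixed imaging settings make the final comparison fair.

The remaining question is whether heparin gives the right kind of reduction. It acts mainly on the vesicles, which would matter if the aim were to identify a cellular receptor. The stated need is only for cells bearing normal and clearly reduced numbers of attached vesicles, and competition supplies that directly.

Before treating heparinase as even a weaker alternative, though, its direction of effect needs questioning. If a charged chain on a vesicle can obstruct and repel, similar chains covering a cell might do so too. Removing them could then open access to the matrix beneath. Tethering and shielding are both physically reasonable, so argument cannot choose between them. What a small amount of experimental evidence suggests is that digestion can roughly double or triple attachment of fibroblast vesicles, even when heparin blocks it. Findings differ between laboratories, so reversal is a risk to test here.

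Run a small paired pilot of mock treatment, heparinase and soluble heparin before naming either set. Choose imaging settings that remain linear to about five times the control signal, checking them on digested cells so that a gain is not clipped. Then use whichever treatment clearly lowers attachment for the four experiments, with its matched control as the normal set. Heparin will probably qualify, whereas the digested cells could prove the brightest of all.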